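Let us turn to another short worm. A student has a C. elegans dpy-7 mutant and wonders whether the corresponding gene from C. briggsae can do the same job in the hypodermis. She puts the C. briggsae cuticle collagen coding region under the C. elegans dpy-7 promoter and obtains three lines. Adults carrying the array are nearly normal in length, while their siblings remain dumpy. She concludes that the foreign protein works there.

Ask first what the promoter is driving. With a Smad, a collagen promoter may restore no length despite being active in hypodermis. You would then favor elt-3, and try any unsuccessful construct together with pharyngeal expression before dismissing the tissue. But she is expressing a cuticle protein, exactly what this promoter suits. She should keep her design, report each line's gain over its siblings, and stand by her conclusion. Experience with these drivers is uneven across labs, so check yours with the native gene as a positive control.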